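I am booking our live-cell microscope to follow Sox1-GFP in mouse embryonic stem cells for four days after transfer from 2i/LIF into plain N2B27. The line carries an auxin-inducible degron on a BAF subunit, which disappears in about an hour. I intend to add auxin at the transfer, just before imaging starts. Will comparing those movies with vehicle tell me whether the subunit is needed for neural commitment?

Normal-looking movies could wrongly persuade you that the subunit is dispensable. Cells may start responding to the transfer before degradation has altered their chromatin. Give your main chambers auxin a day beforehand, still in 2i/LIF, and maintain it throughout imaging. At transfer, check sister chambers for subunit loss and preserved OCT4 and NANOG. Next, move only the start, to days 0, 1 and 2. In other pretreated chambers, move only the washout across those days, verifying that protein reappears. The best lead time for this degron is unknown, so let these comparisons guide your schedule.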